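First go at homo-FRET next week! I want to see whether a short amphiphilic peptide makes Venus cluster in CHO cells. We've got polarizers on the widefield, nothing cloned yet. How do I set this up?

You'll be looking for lower anisotropy in peptide-Venus than in Venus alone. Start cloning now, and use next week to validate the optics if the fusions run late.

1. Use monomeric Venus (A206K), since ordinary Venus weakly dimerizes. Make Venus alone, a tandem dimer as the positive control, and peptide fusions at each end with a short flexible linker. If yours is a β-sheet peptide, it may assemble poorly at the extreme C-terminus, so start with the N-terminal fusion and test the C-terminal one with and without an HA epitope after the peptide.
2. Transfect CHO cells on #1.5 glass and image live at about 24 hours in phenol red-free medium, including untransfected cells.
3. Choose a 20x or 40x objective with NA around 0.75 or below, because high NA depolarizes. Remove any DIC prisms.
4. Collect parallel and perpendicular emission with identical exposures. Keep illumination low, since bleaching reduces homo-FRET.
5. Image dilute fluorescein, which is nearly depolarized, to get G as parallel divided by perpendicular intensity.
6. Subtract background, align the images, and calculate r = (Ipar − G × Iperp)/(Ipar + 2G × Iperp).

Expect the monomer near 0.3 and the dimer clearly lower. Get that separation before interpreting the peptide.

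Measure about 30 cells per construct in each of three transfections, avoid saturated pixels, and plot anisotropy against brightness. A drop at matched brightness supports clustering even if the cells look diffuse, since a monomeric fusion can form clusters too small to see. If the peptide goes to membranes, add a membrane-anchored Venus control, because crowding there can also lower anisotropy.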